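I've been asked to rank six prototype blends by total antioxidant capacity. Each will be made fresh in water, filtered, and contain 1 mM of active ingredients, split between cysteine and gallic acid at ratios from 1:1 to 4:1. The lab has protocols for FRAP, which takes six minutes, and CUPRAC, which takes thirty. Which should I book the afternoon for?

What changes along this series is the proportion of two reactive ingredients. If they affect each other's response during detection, every proportion gets its own multiplier, and I can't count on the error cancelling in a ranking.

Mine are a thiol and a phenol, for which FRAP errs upwards. The blends poorest in gallic acid would tend to be flattered most, and I might recommend one undeservedly.

Cysteine's feeble response alone is no comfort: two equivalents can about double gallic acid's reading, and raise caffeic acid's nearly fivefold. Could I calculate the bias away? Recycling is only a plausible explanation, and an extra electron or two per thiol usually falls short. I'll take CUPRAC, which adds up to within about 5%. Each 2 mL of diluted blend gets 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then 30 minutes before I read at 450 nm.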